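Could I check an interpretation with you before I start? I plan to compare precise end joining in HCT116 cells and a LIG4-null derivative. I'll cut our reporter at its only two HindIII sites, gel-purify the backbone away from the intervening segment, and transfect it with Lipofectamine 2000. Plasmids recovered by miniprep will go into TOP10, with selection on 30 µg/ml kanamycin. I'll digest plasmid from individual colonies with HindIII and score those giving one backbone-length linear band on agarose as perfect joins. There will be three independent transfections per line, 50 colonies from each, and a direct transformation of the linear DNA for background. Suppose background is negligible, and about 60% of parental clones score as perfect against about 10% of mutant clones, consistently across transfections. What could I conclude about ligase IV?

Let's draw the junction first. Two HindIII overhangs annealed and sealed without alteration restore AAGCTT. We might worry that agarose cannot resolve a few lost or added bases, but the enzyme does the discriminating for us. Almost any such change destroys the site, leaving a circular plasmid that runs differently from the linear backbone. An imprecise join would have to recreate the site by chance, which is far too rare to explain 60% against 10%. Running undigested plasmid alongside makes the scoring clear.

Now we can ask what the handling does to the DNA. Ultraviolet light during gel excision can damage it, and contaminating nuclease can trim the overhangs. Either could lower the perfect fraction, but both lines receive the same backbone and the same lipid, and the parental result shows that plenty of ends remain usable. Any uncut or singly cut plasmid carried through would retain the intervening segment and give an extra fragment on digestion.

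The recovery steps could also contribute, because TOP10 can occasionally close linear DNA itself, which would matter most if the mutant yielded few real joins. However, alkaline lysis favours closed circles, linear DNA transforms poorly, and our direct transformation gives negligible background. Provided the mutant's colony counts stand well above that background, bacterial repair is an unlikely explanation. Kanamycin does exclude deletions that reach the resistance gene or origin, so we are describing recoverable plasmids.

We can conclude that ligase IV strongly promotes precise joining of these cohesive ends in HCT116 cells. Without it, the perfect share of recovered joins falls about sixfold, and the remaining activity, presumably from ligase III or I, usually alters the junction. The residual 10% suggests that precise joining is still possible without ligase IV. These proportions do not measure total joining efficiency, and we would need to sequence the imperfect clones before attributing them to microhomology.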